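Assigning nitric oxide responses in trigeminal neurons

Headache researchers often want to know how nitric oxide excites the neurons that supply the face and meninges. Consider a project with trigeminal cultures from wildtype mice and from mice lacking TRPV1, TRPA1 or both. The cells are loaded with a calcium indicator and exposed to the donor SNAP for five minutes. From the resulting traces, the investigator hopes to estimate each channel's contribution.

A knockout reveals everything that depends on a channel, including any support it gives a partner. In dorsal root ganglion cultures, TRPV1 deletion can virtually erase slow, TRPA1-mediated SNAP responses, although acute blockade mostly preserves them and high-dose mustard oil remains effective. Simple subtraction would then exaggerate TRPV1's direct contribution.

The evidence is sparse and laboratories differ, so test whether trigeminal cells behave this way. Agonist weakness is no guide, because lidocaine and hemin still recruit many knockout neurons.

Begin with a pilot in each genotype, separating fast from slow onsets at about one minute. Measure amplitude alongside the percentage responding. Most importantly, compare the knockouts with wildtype cells given 1 µM BCTC against TRPV1 or 100 µM AP-18 against TRPA1, three minutes ahead of SNAP. A component lost through TRPV1 deletion but spared by effective BCTC suggests an impaired partner.

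Next, attempt rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, alongside untreated cells. Sensitized double knockouts should remain near background while responding to ATP.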